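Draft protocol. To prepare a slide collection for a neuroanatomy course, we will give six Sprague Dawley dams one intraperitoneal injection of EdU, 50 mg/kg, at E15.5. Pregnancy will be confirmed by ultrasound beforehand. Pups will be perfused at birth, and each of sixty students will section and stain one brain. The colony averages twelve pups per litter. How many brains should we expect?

Comments. The usual fear with timed matings is that some females will be empty, but the ultrasound takes care of that.

My concern is that the forecast assumes survival will be unchanged by a substance that stays in the tissue for a week. Injury grows with both amount and duration, and can eliminate the material that an experiment relies on. Virologists meet this when one virus seems to exclude another from mosquito cells lacking antiviral defences. The poor yield probably reflects dying cells, even though the cultures began with matched numbers.

Likewise, six confirmed pregnancies do not guarantee six full litters. Treat 72 brains as optimistic, since some students could be left without one. The size of any shortfall cannot be predicted without a pilot.

In rats, even one EdU injection above roughly 25 mg/kg can lower the number born, probably because cells are damaged in subsequent divisions. Doses of 10 to 25 mg/kg have little effect on litters and still show neurons clearly. Please revise as follows.

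1. Reduce the dose to 25 mg/kg before requesting any more dams.
2. Provisionally expect close to 72 brains at that dose.
3. Stagger the dams, and compare the first live births with colony records, scoring a lost litter as zero.
4. Stain those first brains. If litters are small and labelling is strong, move towards 10 mg/kg.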